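When different molecules travel to the same place on a gel, we tend to see only the one we expected.

In some cells with damaged DNA, focal adhesion kinase fades from a blot as a smaller band grows. This looks like cleavage, but the newcomer is a separately synthesised protein matching the kinase's tail. Its unique transcript helps to give it away.

In polyploid plants, an insertion can interrupt both copies of a locus, yet PCR still yields an apparently intact band by copying a related locus. Sequencing the product reveals the substitution. In each case, identification needs information that size cannot supply.

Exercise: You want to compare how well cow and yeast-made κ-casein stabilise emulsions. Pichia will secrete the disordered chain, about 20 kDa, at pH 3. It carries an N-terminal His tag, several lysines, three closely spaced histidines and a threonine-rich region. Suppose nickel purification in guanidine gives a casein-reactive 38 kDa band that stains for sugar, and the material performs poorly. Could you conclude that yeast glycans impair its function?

Solution: The argument assumes that a band in a plausible position is the intended molecule. Whole glycosylated casein is the expected species, like the kinase fragment or the intact allele. The unconsidered alternative is a piece released by host proteases and slowed by O-mannosylation. It too would bind antibody and stain for sugar, so you might blame glycans for the effects of missing polypeptide.

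The conclusion is therefore unsupported. A casein fragment can run far above the intact mass, and can copurify in guanidine after losing its tag, probably by way of native histidines. Unlike the two earlier cases, this difference arises after translation, so you must examine the protein itself. Compare anti-tag with anti-casein blots, look for small pieces on a stained gel, and Edman-sequence the 38 kDa band, allowing for mixed starts. Use a C-terminally tagged version to test the far end before interpreting the emulsions.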